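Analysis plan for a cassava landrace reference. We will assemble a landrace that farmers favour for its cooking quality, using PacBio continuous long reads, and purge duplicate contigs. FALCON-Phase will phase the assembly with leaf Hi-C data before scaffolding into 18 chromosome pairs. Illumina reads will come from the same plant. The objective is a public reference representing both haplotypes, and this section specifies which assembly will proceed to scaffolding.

Acceptance will depend on sequence retention as well as phasing. Default placement cuts off unaligned contig ends and can remove tens of megabases per gigabase, taking heterozygous sequence with them. Because experience of this is limited to one cassava assembly, we will measure the loss before changing anything.

Merqury will be run with the Illumina reads on the purged input and on the default phased result. For primaries plus haplotigs, we will record total length, k-mer completeness and the heterozygous peak of missing k-mers. We will use unzip-style output, since pseudohaplotypes double-count shared sequence, and report unplaced haplotigs separately.

Should unique k-mers disappear with trimmed ends, coords2hp.py will be edited to place full-length haplotigs, and phasing and evaluation will be repeated. Rescued ends will be marked as unverified in position and phase unless spanning reads support them. A modest rise in homozygous duplication can accompany either script and will not decide between them.

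The default assembly will be scaffolded if its losses are small or redundant. Otherwise we will scaffold the edited assembly after confirming recovery.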